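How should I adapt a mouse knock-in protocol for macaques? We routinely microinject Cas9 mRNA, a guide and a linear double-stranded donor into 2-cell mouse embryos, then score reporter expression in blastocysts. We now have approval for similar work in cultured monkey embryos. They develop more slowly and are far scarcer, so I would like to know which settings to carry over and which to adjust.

The main adjustment is to inject at one cell. Although delaying helps in mice, cynomolgus knock-in seems to fall substantially at two cells and further at four. Their later genome activation is therefore a poor reason to wait, and injecting every blastomere need not compensate for lower success in each.

Begin inspecting about six hours after sperm injection. When you see two pronuclei, introduce 1–3 pl of Cas9 mRNA (100 ng/µl), sgRNA (50 ng/µl) and donor (100 ng/µl, with roughly 800-base arms).

To improve on that, add CasRx mRNA (100 ng/µl) and three or four guides targeting POLQ RNA (50 ng/µl each). Fewer breaks are then lost to microhomology-mediated end joining. Test this against control guides within each of three or more collections, confirm depletion by quantitative RT-PCR, and sequence both insertion junctions. Score positive blastocysts against the number injected so that embryo losses remain visible.

Treat the timing as a default, since evidence is limited and Cas9 protein or other donors may differ. Any later stage should first beat a parallel zygote group.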